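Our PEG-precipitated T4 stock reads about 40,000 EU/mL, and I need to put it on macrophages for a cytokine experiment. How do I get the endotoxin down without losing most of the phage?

I'd use Triton X-114 phase separation, trying an aliquot first.

1. Add Triton X-114 to 1% and mix gently on ice for 30 minutes.
2. Warm to 37 °C for 10 minutes, spin warm at 3,000 g for 10 minutes and keep the upper phase. Do three rounds.
3. Remove residual detergent with adsorbent beads, since it harms macrophages and distorts endotoxin assays, then dialyze into endotoxin-free saline with magnesium.
4. Retiter and measure endotoxin with a spike recovery control, aiming below 0.1 EU/mL in the well.

If it remains high, finish with an endotoxin affinity column. If recovery is poor, try cesium chloride banding, dialyzing stepwise because osmotic shock ruptures T4. Include identically processed phage-free lysate and endotoxin-matched controls, as macrophages respond even to traces.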